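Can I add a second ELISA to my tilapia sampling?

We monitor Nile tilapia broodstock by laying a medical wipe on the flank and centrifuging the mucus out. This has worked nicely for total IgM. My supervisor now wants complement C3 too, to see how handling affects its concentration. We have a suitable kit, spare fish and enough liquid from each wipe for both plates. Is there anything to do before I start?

Yes, check that the wipe releases C3. Success with IgM does not establish that, because absorbents retain proteins selectively. Using identical wipes could preserve your group rankings while understating every C3 value and making the lowest undetectable. In salmon, gauze seems better than wipes for C5 and worse for IgM, but the evidence is slim and may not carry over to your protein or species.

Scrape about twenty spare fish and divide each sample into 300 µL portions. Put these in 0.45 µm spin filters with comparable amounts of wipe, gauze or another candidate, always including one filter with no absorbent. Spin at 13,000 × g for ten minutes at 4°C. Run both ELISAs, keeping each fish's portions on one plate, and use the standard curves to get concentrations.

Percentage recovery is 100 × absorbent concentration / control concentration. Keep the wipe for both assays only if both recoveries are high and consistent across weak and strong samples. Otherwise, give each protein its own material, on a fixed patch of untouched skin, and never combine the filtrates.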